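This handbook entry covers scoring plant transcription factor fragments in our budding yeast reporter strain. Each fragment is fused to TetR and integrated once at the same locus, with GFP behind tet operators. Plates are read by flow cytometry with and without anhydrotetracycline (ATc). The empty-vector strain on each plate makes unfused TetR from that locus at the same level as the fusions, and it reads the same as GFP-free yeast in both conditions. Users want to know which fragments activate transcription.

Score each fragment by the fluorescence that ATc removes, as usual. That reading misleads when TetR drives the reporter unaided, as it can in *Plasmodium berghei*, because the drug then removes TetR's own contribution too. Our matched empty-vector strain sits at autofluorescence, so there is no such contribution to mistake for fragment activity.

1. Harvest treated and untreated cultures at the same growth phase, because fluorescence changes with the state of the cells.
2. Apply one single-cell gate throughout, so that clumps do not inflate the means.
3. Confirm that treated cultures have fallen to background, since leftover GFP would shrink the score.
4. Subtract the treated mean from the untreated mean. In this strain, that is effectively the excess over unfused TetR. Do not divide by the background-corrected empty-vector value, because a denominator near zero gives unstable ratios.
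5. Repeat with independent cultures to capture day-to-day variation, and call a fragment active when its signal is significantly above background.
6. Describe the result as activation in yeast, because a fragment may behave differently in its native plant.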